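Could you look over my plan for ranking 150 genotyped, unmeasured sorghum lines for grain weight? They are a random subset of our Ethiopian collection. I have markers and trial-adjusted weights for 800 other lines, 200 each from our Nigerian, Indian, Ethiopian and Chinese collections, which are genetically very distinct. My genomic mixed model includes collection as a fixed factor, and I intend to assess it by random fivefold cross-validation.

Go ahead as planned. Fixed population factors or principal components can spoil rankings when the target population is missing from training, a loss that random folds conceal. However, your training set includes 200 lines from your candidates' own collection. Random folds therefore resemble your real task, and dropping the factor should change little. Fit the model, correlate held-out predictions with weights among the Ethiopian lines, and rank your candidates. Results vary between datasets, so confirm by running an intercept-only model on the same folds, where I would expect nearly equal accuracy.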